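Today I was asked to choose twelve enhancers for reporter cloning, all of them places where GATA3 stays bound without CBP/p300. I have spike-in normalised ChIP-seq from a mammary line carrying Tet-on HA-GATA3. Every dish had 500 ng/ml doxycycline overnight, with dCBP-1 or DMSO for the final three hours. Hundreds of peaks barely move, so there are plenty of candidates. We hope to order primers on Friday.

I can't rank these until I know how much GATA3 each arm contained. Even brief CBP/p300 degradation can boost an inducible transgene, and extra protein could keep a weakened site looking steady. Spike-ins won't correct that. Evidence for the boost is limited to one cell line, so I'll check ours by quantitative nuclear HA immunoblot on the same schedule. If levels agree, I can pick enhancers now. Otherwise, I'll titrate doxycycline under dCBP-1 until the protein matches DMSO, repeat the ChIP at those doses, and choose my twelve from the peaks that persist.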